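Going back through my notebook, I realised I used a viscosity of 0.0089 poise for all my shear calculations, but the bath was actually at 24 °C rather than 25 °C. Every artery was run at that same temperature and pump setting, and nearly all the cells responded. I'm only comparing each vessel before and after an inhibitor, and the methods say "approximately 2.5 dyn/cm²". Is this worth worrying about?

No, this isn't worth worrying about. Water's viscosity is about 0.0091 poise at 24 °C, against 0.0089 at 25 °C. At a fixed flow rate, shear scales directly with viscosity, so your 2.5 dyn/cm² becomes about 2.56, a difference of just over 2%. That's probably smaller than the uncertainty in your pump rate or dimensions, and "approximately 2.5 dyn/cm²" covers it.

Your comparison is also unaffected, because each vessel had the same temperature and pump setting before and after the inhibitor. There's nothing to repeat or reanalyse.

Just make sure the methods give the temperature as 24 °C, add a dated correction to your notebook, and use 0.0091 poise in future calculations. Keep the same pump setting for any remaining arteries so they match the rest of the series.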